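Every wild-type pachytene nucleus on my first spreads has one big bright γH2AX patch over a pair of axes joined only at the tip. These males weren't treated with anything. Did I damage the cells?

No, that's the sex body, and it's exactly what a good wild-type pachytene spread should show. The two axes are the X and Y, which pair only at the short pseudoautosomal region at one end. Their unsynapsed lengths recruit ATR, which phosphorylates H2AX across the surrounding chromatin as part of meiotic sex chromosome inactivation. Handling damage wouldn't pick out the same chromosome pair in every nucleus.

You can use the pattern, together with SYCP3, to stage your cells:

1. In leptotene, the axes are short fragments and γH2AX covers the nucleus, reflecting the programmed breaks made by SPO11.
2. In zygotene, the axes are longer and partly synapsed, and the signal recedes as synapsis proceeds.
3. In pachytene, there are 19 fully synapsed autosomal pairs plus the XY, which carries the bright patch. A few small autosomal flares are normal, especially early on.
4. In diplotene, the autosomal axes separate but remain joined at chiasmata, and the sex body is still positive.

So carry on with the same protocol. The sex body is bright enough to saturate easily, so take one exposure set for it and a longer one if you want to see the faint autosomal signal, keeping both constant between animals. It also makes a handy built-in positive control for each staining run.

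If you want finer staging, SYCP1 marks the synapsed regions, and H1t appears from mid pachytene onward. When you come to compare mutants, score about 50 to 100 pachytene nuclei per male from at least three males per genotype, blind and matched for substage. The things to count as abnormal are large γH2AX domains persisting on autosomes, a missing or diffuse sex body, and X and Y lying fully apart. You'll see the occasional odd nucleus in wild types too, so these slides will give you a useful baseline.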